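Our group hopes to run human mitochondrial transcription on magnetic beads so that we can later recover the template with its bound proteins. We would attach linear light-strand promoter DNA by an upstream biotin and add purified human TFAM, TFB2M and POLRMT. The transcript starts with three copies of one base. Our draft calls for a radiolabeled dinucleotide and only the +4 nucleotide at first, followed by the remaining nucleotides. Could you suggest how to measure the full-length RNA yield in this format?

Swap the dinucleotide for the 5′-phosphorylated RNA trimer matching +1 to +3. In solution, these proteins at this promoter turn the dinucleotide into a dead-end +2 to +4 trimer when given only the +4 nucleotide. If they do so on beads, your first stage would make a product that primes poorly. Supplying the repeated nucleotide instead makes the dinucleotide slip in solution, whereas the +1 to +3 trimer primes efficiently and specifically. You also do not need two stages to measure yield.

1. Prepare matched reactions with bead-bound and free template, each at 100 nM DNA. The buffer should contain 10 mM HEPES at pH 7.5, 100 mM NaCl, 10 mM MgCl₂, 1 mM TCEP and 0.1 µg/µL BSA.
2. Include 10 µM trimer labeled with 5′ phosphorus-32, and supply all four nucleoside triphosphates together at 500 µM each.
3. Add TFAM over a range of concentrations, because an excess suppresses transcription. Then add 1 µM TFB2M, followed by 1 µM POLRMT.
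4. Keep the beads suspended at 32°C, and sample between 5 and 15 minutes, within the linear phase.
5. Stop the whole suspension in formamide and EDTA, and heat it to release the RNA. Do not wash first, because the calculation needs the unused primer.
6. Run a denaturing gel that retains that primer. Primed full-length RNA equals 10 µM × full-length counts ÷ total lane counts.

The scientist wrote back, "Can we count on the trimer working once the DNA is on beads?"

"Not for certain," the expert replied. "It works in solution, but a surface could hinder the proteins or soak up TFAM. That is what the free-template tubes are for. If only the bead reactions are weak, try a longer DNA spacer first. If the yields are comparable, carry on with the beads and the +1 to +3 trimer."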